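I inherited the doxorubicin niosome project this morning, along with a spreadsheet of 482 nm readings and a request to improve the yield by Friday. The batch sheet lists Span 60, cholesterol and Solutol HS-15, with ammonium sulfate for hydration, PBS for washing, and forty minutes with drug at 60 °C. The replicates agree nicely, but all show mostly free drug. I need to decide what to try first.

Numbers like these arise when a liposome recipe meets a membrane that needs no heating and apparently loses its gradient when hot. I'll therefore load at room temperature. I'll also switch to 0.1 M Tris, pH 9.0, immediately beforehand, which should about double uptake over PBS. Nine volumes of vesicles get one of 1 mg/mL drug in saline, then sit in darkness for sampling at 15, 30 and 60 minutes. Tris-filled vesicles will show how much uptake needs no gradient, and drug alone will expose precipitation. The evidence is slim, so I'll keep a heated tube for comparison.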